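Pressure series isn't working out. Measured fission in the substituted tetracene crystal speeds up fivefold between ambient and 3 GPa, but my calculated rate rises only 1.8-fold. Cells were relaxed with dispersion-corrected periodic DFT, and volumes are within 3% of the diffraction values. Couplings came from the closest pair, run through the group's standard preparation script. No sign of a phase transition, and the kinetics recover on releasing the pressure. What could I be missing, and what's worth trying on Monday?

My best bet is that pressure changes the energetics as well as the couplings. Compression usually lowers the singlet more than the triplet pair and stabilises the charge-transfer states, which can strengthen mediated coupling considerably. You are missing only a factor of 2.8, equivalent to 1.7 in coupling or about 26 meV in barrier at room temperature. If you held energies fixed, recalculate them at each pressure with crystal polarisation included, checking against the absorption redshift if available.

Next comes the use of one pair. The closest pair need not be the most strongly coupled or the most pressure-sensitive, because slip matters as much as separation. Calculate all distinct neighbours and sum their rates with the proper multiplicities.

The geometry may also be understating the change. A 3% volume error is appreciable against the total compression and can hide larger errors in individual axes. Compare axes and angles with diffraction, then relax the molecules within the experimental cells.

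On Monday, though, check the preparation script first, because it takes minutes. Overlay its output on the pairs cut directly from the ambient and 3 GPa cells. If it reoptimises dimers, substitutes standard monomers or resets separations, it could be erasing part of the pressure effect, so bypass that step. If it trims substituents that lie over the neighbour's π core, rerun both pairs with them intact, since such contacts may alter the coupling, though this is uncertain for tetracenes. Then, using just those two pressures, try shifting the charge-transfer energy by 0.1 eV and the fission balance by 30 meV in your rate expression while the other neighbours run. That shows which quantity deserves a better calculation.

If the gap survives, move to a small cluster model that includes singlet delocalisation. Also confirm that the measured speedup appears in the triplet rise at low fluence, since singlet decay alone includes trapping and annihilation, both of which can change reversibly with pressure.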